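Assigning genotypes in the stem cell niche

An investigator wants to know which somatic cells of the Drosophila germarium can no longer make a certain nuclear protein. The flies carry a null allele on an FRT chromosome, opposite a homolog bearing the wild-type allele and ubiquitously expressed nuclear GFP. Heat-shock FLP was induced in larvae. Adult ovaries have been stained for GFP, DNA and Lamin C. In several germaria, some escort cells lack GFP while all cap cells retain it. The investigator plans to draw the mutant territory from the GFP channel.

The GFP channel is a sound basis for this drawing. A fluorescent pattern can understate the affected territory when it reports a Gal4 driver used for RNAi, because activity too weak to give visible GFP may still supply enough hairpin to silence a gene. This is the likely reason that c587-driven RNAi reaches cap cells.

Here, however, gene loss comes from mitotic recombination. The marker and the functional allele lie on the same chromosome arm and are lost together. A cap cell that retains GFP retains a functional allele, and there is no hairpin to silence it. Score the clones in the usual way.

1. Collect optical sections through each whole germarium, with settings that clearly show nuclei carrying one copy of GFP.

2. Locate every nucleus in the DNA channel, so that unmarked cells are not overlooked.

3. Identify cap cells by their strong Lamin C staining and their position at the base of the terminal filament. Identify escort cells by nuclear shape and their position around the germline cysts.

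4. Score GFP in individual sections, since a projection can place a bright nucleus over a dark one. Record negative cells as homozygous mutant and positive cells as heterozygous or homozygous wild type.

5. Score germ cells and follicle cells too, because heat-shock FLP can produce clones in any dividing lineage.

6. Draw the mutant territory around the GFP-negative cells. For phenotyping, compare these germaria with ones containing control clones, induced on the same schedule with a wild-type FRT chromosome.

As in any clonal analysis, allow time for protein made before recombination to decay or be diluted. In the germaria described, the unmarked escort cells should be drawn as mutant and the cap cells as retaining the gene.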